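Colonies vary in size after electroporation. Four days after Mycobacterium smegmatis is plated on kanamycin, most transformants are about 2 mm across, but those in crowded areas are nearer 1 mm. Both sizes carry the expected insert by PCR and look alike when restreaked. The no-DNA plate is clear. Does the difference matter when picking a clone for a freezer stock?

No, the difference doesn't matter here. Crowded colonies compete for nutrients and stay smaller, and since both sizes look alike when restreaked, there is no sign of a heritable growth difference. The PCR results and clear no-DNA plate are what you'd expect from a successful transformation.

Pick a well-isolated colony of typical appearance from one of your restreaks. M. smegmatis clumps readily, so these are more likely to be clonal than colonies on the original plate. I'd keep two or three independent transformants, which gives you a backup and lets you check that any later phenotype is reproducible.

Grow each in about 5 mL of your usual 7H9 medium with 0.05% Tween 80 and 20 to 25 µg/mL kanamycin, shaking at 37°C. At an OD600 of roughly 0.8 to 1, usually one to three days from a colony, add sterile glycerol to 15 to 20% and freeze at -80°C. Make a master and a working vial, and scrape from the frozen surface when you need cells. If the construct hasn't been sequenced, send off the insert PCR product, since a band of the right size won't reveal point mutations.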